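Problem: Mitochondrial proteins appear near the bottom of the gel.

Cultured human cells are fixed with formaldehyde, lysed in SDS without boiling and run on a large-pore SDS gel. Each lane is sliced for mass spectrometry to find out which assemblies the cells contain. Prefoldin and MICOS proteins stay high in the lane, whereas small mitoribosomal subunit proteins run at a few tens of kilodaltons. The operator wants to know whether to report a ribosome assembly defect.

Likely cause: The ribosomal proteins were never covalently joined, so SDS separated them. Complexes in or facing the matrix, including Complex I, can run as monomers even after 30 minutes in 6% formaldehyde. Surviving cytosolic complexes do not exclude this, and neither does MICOS, an inner-membrane complex. Establish that crosslinking worked in the matrix before reporting a defect.

Remedy:

1. Immunoblot a formaldehyde series. Aim for tubulin mostly above dimer size and GAPDH mostly at or below tetramer size. Both are cytosolic, so it is essential to add a known complex from every compartment you will interpret.
2. Extract in 4% SDS at 37 °C or below. Reverse crosslinks at 95 °C only after slicing.
3. Calibrate migration in the same SDS gel system, since denaturation alters apparent size.
4. Divide each peak's apparent mass by its monomer mass. Values near one throughout a complex suggest dissociation. Omit values of about two or less from interaction prediction, along with unresolved material in the well.
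5. Take the median of the pairwise Pearson correlations between subunit profiles, and read it alongside band position. Free proteins of similar size share slices and can correlate well.
6. Separate an unfixed, mildly extracted sample under native conditions. This is the deciding check. If the subunit is intact there, insufficient crosslinking probably explains the low bands, and you should use the native data. If it is also disassembled there while healthy control cells give an intact particle, investigate a real defect.

Limits: Support for the matrix pattern is confined to two complexes under a narrow set of conditions. Sparse crosslinking is inferred, and it could reflect poor access or unfavorable chemistry. Other concentrations or an NHS-diazirine reagent can be tried, but neither is a proven fix. Repeat the checks if you change crosslinker or fix isolated mitochondria.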